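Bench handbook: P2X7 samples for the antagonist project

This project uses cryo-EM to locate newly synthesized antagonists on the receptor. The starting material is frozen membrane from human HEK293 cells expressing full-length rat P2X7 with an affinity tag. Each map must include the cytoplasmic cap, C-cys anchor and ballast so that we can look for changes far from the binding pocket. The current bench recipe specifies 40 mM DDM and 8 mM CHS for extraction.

Human P2X7 can lose cytoplasmic density at this CHS level and calls for about 17 mM. Our construct encodes the rat receptor, which needs no increase even when made in human cells. Follow the bench recipe.

1. Disperse the membranes in 50 mM Tris (pH 8.0), 150 mM NaCl and 15% glycerol, so that detergent can reach them evenly.
2. Add DDM to 40 mM and CHS to 8 mM, and stir for 90 minutes at 4 °C. This releases the receptor with enough sterol for a complete rat map.
3. Pellet insoluble material at 186,000 × g for an hour at 4 °C to protect the resin.
4. Carry out affinity chromatography in Tris-buffered saline, 5% glycerol, 1 mM DDM and 0.2 mM CHS, which keeps the receptor soluble as contaminants wash away.
5. Remove aggregates by gel filtration in 20 mM HEPES (pH 7.0), 100 mM NaCl and 0.5 mM DDM.
6. Inspect early 3D classes for all domains, because long collections are expensive to repeat.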